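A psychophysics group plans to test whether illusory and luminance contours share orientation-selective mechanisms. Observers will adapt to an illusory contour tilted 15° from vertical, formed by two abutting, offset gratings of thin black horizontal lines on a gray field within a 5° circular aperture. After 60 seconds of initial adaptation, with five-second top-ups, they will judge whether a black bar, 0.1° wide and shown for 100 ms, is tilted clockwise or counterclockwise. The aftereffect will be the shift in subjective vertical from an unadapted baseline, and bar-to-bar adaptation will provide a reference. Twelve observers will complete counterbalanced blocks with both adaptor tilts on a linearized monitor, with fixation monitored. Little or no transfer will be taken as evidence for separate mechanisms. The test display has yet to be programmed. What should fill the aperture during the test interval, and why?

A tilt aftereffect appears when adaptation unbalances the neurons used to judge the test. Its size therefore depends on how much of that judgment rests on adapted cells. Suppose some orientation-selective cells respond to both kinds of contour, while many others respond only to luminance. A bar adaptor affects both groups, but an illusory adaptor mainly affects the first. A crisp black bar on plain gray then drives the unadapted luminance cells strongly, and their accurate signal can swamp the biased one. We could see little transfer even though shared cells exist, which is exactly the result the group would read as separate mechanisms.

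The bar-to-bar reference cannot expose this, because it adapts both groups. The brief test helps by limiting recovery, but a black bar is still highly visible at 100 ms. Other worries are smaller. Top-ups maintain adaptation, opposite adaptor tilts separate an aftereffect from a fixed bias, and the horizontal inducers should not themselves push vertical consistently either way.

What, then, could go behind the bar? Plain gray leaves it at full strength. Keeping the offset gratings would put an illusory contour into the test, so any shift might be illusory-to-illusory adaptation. Unbroken horizontal lines avoid that, and they raise a further question. How much should change between adaptor and test? Aftereffects generally weaken as the two become less alike, and that may apply to the surroundings as well as the contour. Gray or noise would change both at once, even at equal mean luminance. Weak transfer could then reflect the new background, and the group would wrongly credit it to separate mechanisms.

The aperture should therefore contain continuous horizontal lines with the inducers' width, spacing and luminance, without offsets, and with the bar drawn on top. This preserves the adaptor's context, and the bar no longer stands alone as the only luminance signal. Use the same background for the bar-to-bar reference, which will show whether a tilt aftereffect survives among the lines. Add plain gray as a comparison, and give each background its own unadapted baseline so that fixed biases cancel.

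We cannot predict how much transfer matching will uncover, but a null result on gray alone would not establish separate mechanisms.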